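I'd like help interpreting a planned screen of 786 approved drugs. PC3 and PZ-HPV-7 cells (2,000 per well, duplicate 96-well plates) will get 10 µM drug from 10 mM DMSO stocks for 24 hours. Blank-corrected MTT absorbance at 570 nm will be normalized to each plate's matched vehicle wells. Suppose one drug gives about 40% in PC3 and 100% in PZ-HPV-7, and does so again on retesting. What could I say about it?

If this hit later proved misleading, where would I look? DMSO can affect viability, but the dilution gives only 0.1%, which is usually well tolerated, and each line is normalized to matched vehicle. It can't plausibly explain a 60-point gap.

What vehicle wells can't reveal is a drug changing MTT reduction per cell. Simple optical or chemical interference should appear in both lines, so I doubt that, although metabolic suppression could contribute. With PC3 doubling in roughly 25 to 35 hours, complete arrest alone would leave about 50 to 60%, so 40% hints at some cell loss or reduced metabolism.

I also wonder whether slower growth or different medium protects PZ-HPV-7. Growth alone would struggle to explain the gap, and its usual serum-free medium would tend to increase free drug.

I would call this a reproducible, selective hit: at 10 µM for 24 hours, it lowers MTT-measured viability by about 60% in PC3, with no detectable effect in PZ-HPV-7. That doesn't yet establish killing or general cancer selectivity. I would follow with dose-response curves in comparable media, cell counts and a death marker, then further prostate lines.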